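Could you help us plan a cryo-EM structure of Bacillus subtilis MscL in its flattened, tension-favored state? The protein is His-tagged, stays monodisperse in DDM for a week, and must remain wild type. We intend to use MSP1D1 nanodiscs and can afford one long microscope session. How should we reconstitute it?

Aggregation is the usual fear, but a week of stability in detergent is ample for an overnight assembly.

Think instead about choosing a membrane that will be only a few nanometers wide. Lipid thicknesses are tabulated for extended sheets, and a patch enclosed by protein may pack differently, possibly because it cannot adjust its area. Here the enclosure is MSP1D1. If you picked a short lipid to match the flattened channel, you could spend your session imaging closed ones.

Bulk thickness can predict the wrong state in discs: E. coli MscL stays closed in DMPC and DOPC but mostly expands in longer, high-melting DSPC. Your homolog may differ, so try DSPC beside a DOPC control. Dissolve each in 20 mM cholate with 0.05% DDM, and mix protein, untagged scaffold and lipid near 1:1:80. Incubate for 40 minutes at room temperature, remove detergent with beads overnight at 4 °C, and recover by nickel affinity. Before booking, screen a separate spin-labeled batch by DEER for a reproducible departure from closed-state distances.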